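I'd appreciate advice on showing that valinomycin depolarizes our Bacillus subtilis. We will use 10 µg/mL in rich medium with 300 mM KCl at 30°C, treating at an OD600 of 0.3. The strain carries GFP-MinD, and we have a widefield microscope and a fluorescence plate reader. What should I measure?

Inferring voltage from a protein's position can go wrong if the protein binds regardless of voltage and merely follows its patch of membrane. MurG apparently does that. Valinomycin clusters fluid domains, so MurG stays bound in large foci, and it is the surviving small foci that distinguish this from the effect of lipid II binders.

Your reporter, however, is MinD, which needs the potential for normal membrane binding. Loss of its usual pattern is therefore the right thing to look for. Image after ten minutes beside an untreated culture in the same KCl medium, and score loss of the polar and septal signal. Pair that, as is standard, with DiSC3(5) in the plate reader, where depolarization raises fluorescence.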